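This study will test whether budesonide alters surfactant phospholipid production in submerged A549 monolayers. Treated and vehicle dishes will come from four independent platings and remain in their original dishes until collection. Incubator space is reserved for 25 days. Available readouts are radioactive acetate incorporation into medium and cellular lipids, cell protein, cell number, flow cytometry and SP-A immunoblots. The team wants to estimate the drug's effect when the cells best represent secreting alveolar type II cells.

A hasty comparison of the oldest dishes would report a drug effect on failing cultures as an effect on mature type II cells. After two to three weeks, about a third of the cells may be dead or dying, and by day 25 phosphatidylglycerol synthesis is almost gone. The primary endpoint will therefore be secretion on day 7, near its expected peak.

1. We will seed 200,000 cells per 90 mm dish in low-glucose DMEM containing 10% serum and renew the medium every two to four days.

2. On day 5, dishes will receive serum-free medium with 0.5 µCi/mL carbon-14 acetate and either budesonide or vehicle. Medium and cells will be collected 48 hours later.

3. A separate set, labelled from day 2 to day 4, will provide the phosphatidylglycerol endpoint, because synthesis of this lipid falls progressively with age.

4. Medium lipids will be extracted and counted. Secretion will equal lipid counts per millilitre multiplied by medium volume and divided by cell protein. We will repeat the calculation per cell.

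5. Cellular lipids will be separated by thin-layer chromatography. We will report total incorporation alongside percentages, since phosphatidylcholine can gain share while overall labelling shrinks.

6. Unlabelled parallel wells will be stained with annexin V and propidium iodide. Higher medium counts accompanied by more death will be flagged as possible membrane release.

7. Treated-to-vehicle ratios will be calculated within each plating and summarised with a confidence interval. Slower growth, lipid stores and SP-A will not justify postponing collection, because all can accompany poor secretion.

The late decline is better established than the exact peak, and age has not been disentangled from crowding. If we change the medium or density, we will first compare days 4, 7 and 10, expecting denser dishes to decline sooner. Conclusions will concern 48-hour turnover per unit biomass in monolayers and will not address later lamellar body formation.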